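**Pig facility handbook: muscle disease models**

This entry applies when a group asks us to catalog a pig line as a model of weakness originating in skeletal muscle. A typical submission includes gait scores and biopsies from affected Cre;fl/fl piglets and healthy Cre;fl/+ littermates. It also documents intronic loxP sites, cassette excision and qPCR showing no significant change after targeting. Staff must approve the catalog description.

1. Request gait scores and histology from age-matched wild-type and Cre-negative fl/fl piglets. The submitted comparison cannot separate muscle deletion from inherited impairment of every tissue.
2. Assay their muscle protein before wasting starts. An allele with all the documented features can still be almost null, and we cannot reliably predict which will be.
3. Approve the description if the Cre-negative homozygotes are normal on both counts. Otherwise, list the line as hypomorphic and ascribe only Cre-dependent worsening to muscle, because weakness present without Cre could originate anywhere.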